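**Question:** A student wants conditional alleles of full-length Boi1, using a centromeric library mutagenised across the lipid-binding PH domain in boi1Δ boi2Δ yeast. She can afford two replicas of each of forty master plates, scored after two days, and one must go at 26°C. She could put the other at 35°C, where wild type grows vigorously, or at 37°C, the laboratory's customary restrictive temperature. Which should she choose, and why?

**Model answer:** The choice turns on whether the mutants caught by a harsh test include all those caught by a gentler one. They should if the test does nothing but damage the protein. A living cell, however, changes its composition under stress, and may thereby make up for a defect that milder stress leaves exposed.

Heating yeast raises PI(4,5)P2, a ligand of the domain being mutated, so a faulty domain might receive more assistance on the hotter plate. Its colony would be passed over, and the student would undercount conditional alleles. This argument cannot locate the most revealing temperature. That comes from knowledge of Boi1 itself, in which some mutations near the lipid pocket prevent growth at 35°C but permit fairly good growth at 37°C. Lipid compensation is a possible explanation and remains unproven.

She should therefore choose 35°C, and check that the incubator really holds it. Screening at 37°C and adding 35°C afterwards would not be equivalent, since the recovering mutants would already be gone. She should pick colonies that grow only on the cool replica, then compare them with wild type at 26, 30, 35 and 37°C. Recovery at 37°C calls for a repeat test, with the allele kept and used wherever its growth is weakest.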